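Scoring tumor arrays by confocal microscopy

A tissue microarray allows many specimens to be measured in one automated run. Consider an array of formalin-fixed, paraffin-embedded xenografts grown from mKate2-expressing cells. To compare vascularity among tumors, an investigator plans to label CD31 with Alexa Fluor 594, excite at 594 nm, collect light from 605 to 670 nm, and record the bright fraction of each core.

These settings also detect mKate2, whose own fluorescence can outlast paraffin processing. Tumor cells may then be scored as vessels, greatly exaggerating vascularity. Label CD31 with Alexa Fluor 647 instead, using a laser near 640 nm. Because survival in tumors is an extrapolation from airway tissue, first scan dewaxed, DAPI-only cores from expressing and matched nonexpressing tumors at identical settings. Additional cytoplasmic signal reveals the reporter. Accept the vessel threshold only when the expressing control gives almost no area in the 647 channel.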